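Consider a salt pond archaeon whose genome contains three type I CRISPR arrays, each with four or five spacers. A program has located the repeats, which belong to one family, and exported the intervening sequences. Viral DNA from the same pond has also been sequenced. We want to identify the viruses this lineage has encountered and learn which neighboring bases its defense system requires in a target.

First compare the exported spacers with each other, and give any shared terminal block back to the repeat. This follows from how the list was made.

The program defines a spacer as whatever lies between repeats. Suppose the true repeat has length R, but it reports R − k, perhaps because degenerate outer copies distort a small sample. The array's period is fixed, so each spacer of length S becomes S + k, with the same k bases added.

Real spacers vary. Thus, when distinct, consistently oriented spacers are stacked by each end in turn, the commonest base has a frequency near one for k terminal columns, then drops. That drop locates the boundary. A single conserved column is insufficient, since chance or acquisition bias can produce it.

Each added base matches viral DNA about one time in four, so the expected excess is 0.75k mismatches. Four bases cost about three. At the 5′ end, they also occupy the positions of the recognition motif, which no widening of the outside flank can reach.

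How often this happens is unknown, so let the columns decide before you search.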